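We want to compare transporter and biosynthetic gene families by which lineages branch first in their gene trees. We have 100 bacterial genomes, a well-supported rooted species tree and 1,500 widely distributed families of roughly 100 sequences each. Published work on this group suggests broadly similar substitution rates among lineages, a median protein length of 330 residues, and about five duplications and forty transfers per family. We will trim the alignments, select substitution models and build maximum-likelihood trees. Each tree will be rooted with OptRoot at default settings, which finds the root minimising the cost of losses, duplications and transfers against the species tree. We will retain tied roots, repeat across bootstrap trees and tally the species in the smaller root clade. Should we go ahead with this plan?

Our tally depends on a single branch in each gene tree, the one chosen as the root. The sequences give us an unrooted topology with branch lengths, and OptRoot then ignores those lengths and asks which rooting needs the cheapest history of events. So we need to know whether that cost can distinguish the true root from its neighbours in families like ours.

The species tree is well supported, so it is an unlikely source of trouble. Gene tree error matters more, since 330 residues, fewer after trimming, must resolve about 97 internal branches, and wrong branches get explained as extra events. Bootstrapping will expose much of that noise, though, and five duplications per family are a modest complication.

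Forty transfers are harder to absorb. A rooted tree of 100 sequences has about 200 branches, so there is roughly one transfer for every five. Reconciliation finds the root through surviving agreement with the deep species splits, which transfers erode. Once those splits are scrambled, moving the root may cost almost nothing, or a wrong root may be cheaper. Keeping ties cannot help when the true root is outside the tied set, and bootstraps can repeat the same mistake because they share the same history. If transporters are transferred more often than biosynthetic genes, unequal rooting error could even masquerade as the difference we are seeking.

Branch lengths offer another route. With broadly similar substitution rates, the tips should lie about equally far from the true root. Transfer does not itself disturb this, because every sampled copy has had the same time to evolve since the common ancestor, whichever genomes it passed through.

We should therefore change the rooting step before going ahead, as there is a substantial risk that OptRoot would distort the tally. Let us keep the trees and bootstraps but use minimal ancestor deviation rooting, which is probably more accurate here, and flag families that depart strongly from a clock in each functional class.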